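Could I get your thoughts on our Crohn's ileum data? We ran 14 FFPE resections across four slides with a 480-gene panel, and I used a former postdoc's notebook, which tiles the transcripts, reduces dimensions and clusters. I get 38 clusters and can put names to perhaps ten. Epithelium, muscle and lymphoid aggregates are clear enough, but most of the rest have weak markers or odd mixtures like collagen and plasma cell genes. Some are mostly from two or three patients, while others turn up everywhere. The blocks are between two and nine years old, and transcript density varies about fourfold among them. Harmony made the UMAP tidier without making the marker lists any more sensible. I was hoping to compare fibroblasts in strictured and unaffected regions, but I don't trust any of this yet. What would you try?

I would segment cells, using nuclei with a small expansion or Baysor. Your tiles probably mix neighbors, hence collagen with plasma cell genes, while low counts create weak clusters. Harmony fixes neither.

First, color the uncorrected clusters by counts, patient and slide, and check their locations. Those tracking counts or slide are suspect, whereas patient-specific ulcers may be real.

Label broad lineages against an ileal single-cell reference, then recluster only fibroblasts, excluding genes spilling over from neighbors. If segmentation is poor, fit 15 to 20 NMF programs on pooled 20 to 30 µm tiles, which allows mixtures.

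Compare strictured and unaffected regions within the same bowel layer, summing fibroblast counts per patient and region for edgeR. Pair within patients wherever possible, which also largely controls for block age.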